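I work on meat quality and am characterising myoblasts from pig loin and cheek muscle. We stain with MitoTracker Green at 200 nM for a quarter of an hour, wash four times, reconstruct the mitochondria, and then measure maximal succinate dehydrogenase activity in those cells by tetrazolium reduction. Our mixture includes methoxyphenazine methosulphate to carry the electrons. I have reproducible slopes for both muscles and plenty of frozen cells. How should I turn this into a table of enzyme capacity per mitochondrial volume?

Thaw some cells before you draw up the table, because your staining step may have cost you activity. MitoTracker Green at that dose can inhibit the reaction even in well-washed cells supplied with an artificial carrier. Reproducibility would not reveal this, and you cannot assume that loin and cheek lose the same fraction.

First, assay stained and never-stained cultures from each muscle side by side, with succinate-free blanks. The never-stained cells supply your native capacities, and the gap shows your bias. What is known comes from limited work on human airway muscle, so there is no pig correction to borrow.

Next, replace the dye with CellLight Mitochondria-GFP, given at the supplier's dose for 24 hours at 37 °C. Using 20–30 cells per group, make sure that labelling and imaging leave activity at the unlabelled level. Then reconstruct and assay each cell, and divide its blank-corrected rate by the fraction of its volume occupied by mitochondria.

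Use GFP for both muscles, as it tends to return larger volume fractions than MitoTracker. If your myoblasts transduce poorly, take volumes from stained dishes and rates from unstained ones, and tabulate only culture means.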